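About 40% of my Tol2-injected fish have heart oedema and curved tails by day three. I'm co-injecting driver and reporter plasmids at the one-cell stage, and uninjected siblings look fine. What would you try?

My best bet is too much DNA. Try 10 to 20 pg of total plasmid with 25 pg of transposase mRNA in 1 nl, calibrating the drop in oil.

Next comes driver toxicity, especially with broadly expressed Gal4-VP16, Gal4-VPR or full-length QF, which calls for less driver or a restricted promoter. A milder activator such as Gal4FF may not be enough, since Gal4's DNA-binding domain itself appears toxic. QF-VPR with a QUAS reporter is better tolerated than Gal4-VPR. Otherwise, suspect endotoxin or needle damage, fixed by repurifying the DNA or using a finer tip.

To separate these, inject one clutch with buffer, each plasmid alone at your current total dose, and both at full and half dose. Keep transposase in every plasmid mix, or a toxic driver can look harmless. Equally harmful plasmids suggest dose or purity, while harm from the driver alone suggests the activator.

If it persists, make separate lines and cross them. Meanwhile, your healthy, expressing larvae with inflated swim bladders are worth raising.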